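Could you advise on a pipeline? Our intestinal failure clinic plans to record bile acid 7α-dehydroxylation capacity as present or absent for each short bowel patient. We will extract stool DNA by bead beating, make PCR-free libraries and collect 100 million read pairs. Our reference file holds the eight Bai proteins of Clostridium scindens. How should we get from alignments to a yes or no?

People usually worry about lysing tough Gram-positive cells, which your bead beating covers. I would look harder at carrying one organism's identifiers into a very abnormal community, where unrelated members may share them and be mistaken for it. Mouse geneticists meet this with a GFAP-CreER line, meant to delete genes in glia, that also acts in some skin blood vessel cells.

Your unexpected contributors are probably bacteria with enzymes from the same large families. In short bowel stool, baiA, baiB, baiCD, baiF and baiH can all register where secondary bile acids are almost absent. Even demanding all five would give many patients an undeserved yes.

Let baiE decide, on two or more independent fragments. Detection of baiG or baiI adds confidence. If both are missing, inspect the alignments, but don't rule out production. Before trusting any no, expand your file with Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, plus homologs as decoys. Then start at 80% identity over 30 residues. Merely relaxing the match to C. scindens risks counting baiE-like genes that belong to no complete operon. This rule is provisional, so compare a subset of calls with fecal bile acids.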